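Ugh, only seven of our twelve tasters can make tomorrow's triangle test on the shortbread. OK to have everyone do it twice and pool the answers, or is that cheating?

It isn't cheating, provided you report it as seven tasters tested twice. If the shortbreads are indistinguishable, every answer is still a one-in-three guess, so the usual test for a difference holds. Repeats just tell you less about people in general than fourteen separate tasters would.

1. Give each round fresh three-digit codes and independently randomised serving orders.
2. Leave 10 to 15 minutes between rounds, with water, and allow no feedback or discussion.
3. Match the pieces for size, thickness and browning, since appearance easily gives shortbread away.
4. Fix the threshold beforehand. You need at least 9 correct out of 14 for significance at the 5% level.
5. Record each person's answers, so you can see whether the same few get it right both times.

The catch is that a test this small can easily miss a modest difference, so eight or fewer correct doesn't show that the biscuits are the same. If your aim is to show that nobody will notice a recipe change, treat tomorrow as a screen and follow it with a similarity test using several dozen people.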